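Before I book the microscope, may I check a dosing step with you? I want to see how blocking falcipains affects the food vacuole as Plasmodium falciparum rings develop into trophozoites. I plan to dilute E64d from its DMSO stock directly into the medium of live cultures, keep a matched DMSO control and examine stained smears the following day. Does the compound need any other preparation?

No, add it as you propose. The ester that needs preparation is Cy5-DCG-04 in Triton extracts of rings, where it labels other proteins as well as cysteine proteases, and an hour in 10 mM NaOH and 10% DMSO improves its specificity. You are dosing living cells with an inhibitor. E64d's ester helps it cross membranes, and the cells hydrolyse it to the active acid themselves. Hydrolysing it beforehand would only hinder its entry. Dilute it straight into the medium, keep your solvent control and take the smears as scheduled.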